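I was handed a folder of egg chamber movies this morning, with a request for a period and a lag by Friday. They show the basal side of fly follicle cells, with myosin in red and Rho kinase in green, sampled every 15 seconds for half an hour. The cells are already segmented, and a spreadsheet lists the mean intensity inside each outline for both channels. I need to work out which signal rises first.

Can I trust those means? They mislead when a protein shifts within the imaged plane, as myosin phosphatase does, because gains at the myosin patch cancel losses elsewhere. That would call for measuring a small region on the patch and comparing it with the total.

My green channel is Rho kinase, though, whose overall basal level rises and falls with each pulse. The spreadsheet will do. I'll correct bleaching, normalize each trace to its mean, and get the period by autocorrelation. Then I'll find the peak of corr[myosin(t), kinase(t + τ)], where negative τ means the kinase leads.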